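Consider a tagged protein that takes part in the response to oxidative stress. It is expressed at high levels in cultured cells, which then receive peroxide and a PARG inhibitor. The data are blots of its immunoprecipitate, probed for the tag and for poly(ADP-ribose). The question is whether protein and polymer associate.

A PAR band is the end of a chain of events. Peroxide damages DNA, PARP enzymes respond by building polymer, the polymer escapes degradation, and the protein carries it onto the beads. An absent band points to the last event only if the earlier ones occurred.

PARG inhibition secures the third event alone. An overexpressed stress protein may interrupt the chain earlier, as CHD6 does, probably by altering antioxidant defenses. This cannot be assumed for other proteins, so begin by measuring total PAR in fusion and tag-only cells. Use 5 µM PARG inhibitor for one hour, with and without 1 mm peroxide, and keep the original assay if induction survives.

If it is lost, bypass the chain with ready-made polymer. Attach biotin-PAR to streptavidin beads, incubate them with extract from unstressed expressing cells, wash, and blot the eluate for the tag. The protein can no longer limit its own ligand supply.

Require capture of a known binder, no capture on biotin-only beads, and no capture of the tag alone. A positive then establishes association, possibly through a partner.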